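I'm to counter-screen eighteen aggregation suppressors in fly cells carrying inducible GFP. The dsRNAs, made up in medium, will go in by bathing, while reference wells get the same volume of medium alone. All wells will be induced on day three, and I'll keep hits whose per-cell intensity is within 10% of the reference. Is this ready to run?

I'll be accepting hits because they match a baseline, which goes wrong if something done only to set that baseline has already depressed it. A foreign-gene dsRNA such as LacZ can do that, possibly by silencing a host gene through a short match. Hits that dim the reporter equally then look harmless.

For that to happen, though, my reference wells would have to contain something capable of acting. They receive no dsRNA and no transfection reagent, and they share the medium and induction with every other well. Their signal is ordinary expression under these conditions, so a hit that matches them has preserved it. I'll set up the plates as written and apply the 10% cutoff.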